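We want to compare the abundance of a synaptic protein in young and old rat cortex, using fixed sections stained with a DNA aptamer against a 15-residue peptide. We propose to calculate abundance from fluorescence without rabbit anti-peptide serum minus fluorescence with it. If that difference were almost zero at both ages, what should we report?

Assume that target signal T and other signal B add, and that serum removes only a fraction f of T. Then

difference = (T + B) − [(1 − f)T + B] = fT.

Subtraction recovers T only if f = 1. Yet antibodies can leave an aptamer's site free on 15 residues, and a real binder's staining can persist, as with a PTEN peptide and rabbit antiserum in fixed mouse cerebellum. Here, f needs checking.

Offer aptamer to washed protein A beads bearing the antibodies, with or without captured peptide, and count retained copies by real-time PCR. Assuming equal background b, recoveries are b + s and b, where s is peptide-dependent binding. Thus

enrichment = 1 + s/b.

Enrichment on immune but not pre-immune beads shows that antibody and aptamer bind together. That makes a small f plausible, though carrying it over to tissue is an assumption.

Assess T separately by recombinant-protein competition and pull-down with an antibody blot. Neither excludes cross-reaction, so knockout tissue, where T = 0, is stronger. Keep the aptamer, and report no abundance from this subtraction.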